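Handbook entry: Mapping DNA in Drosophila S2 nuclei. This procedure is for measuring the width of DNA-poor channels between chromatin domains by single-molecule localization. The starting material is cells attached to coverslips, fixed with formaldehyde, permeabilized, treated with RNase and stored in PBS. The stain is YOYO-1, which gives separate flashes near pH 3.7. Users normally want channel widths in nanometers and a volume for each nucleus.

1. Apply 12 nM YOYO-1 for 45–60 minutes and wash. The dye needs this long to reach the center.
2. Never pipette acidic solution onto the cells. Fixed nuclei can lose around 40% of their volume in ten minutes, even without salt, and background and bleaching worsen. That estimate comes from limited human-cell data and may differ in flies.
3. Seal the coverslip in newly mixed PBS with glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10%). Gluconic acid then accumulates slowly, which distorts nuclei far less. Stored mixture has already turned acidic, and pyranose oxidase will not lower the pH.
4. Allow three to five hours, reading pH on a duplicate, because blinking needs about 3.7.
5. Image near 490 nm at 1–2 kW/cm² once brightness has dropped to a fifth and flashes are separate.
6. Compare confocal volumes of the same nuclei before and after acidification, because preservation must be checked for each cell type. Agreement supports overall shape but cannot guarantee the narrowest channels.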